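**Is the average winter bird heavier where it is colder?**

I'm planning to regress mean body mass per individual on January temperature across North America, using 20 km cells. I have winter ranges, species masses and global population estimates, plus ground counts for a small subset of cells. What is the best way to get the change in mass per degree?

**Best answer**

Your gradient depends on the mass map, so settle that first. Start with the ordinary mean of species masses in each cell. Spreading each population over its range and weighting by that density sounds closer to a mean per individual, yet for midwinter birds it usually tracks counted trait averages worse.

Build both maps and test them at count sites that contributed to neither. The observed value is Σ(count × mass)/Σ(count), using unrounded, effort-corrected counts and the same species set. Correct for detection if you can. Put mapped mass on the vertical axis and observed mass on the horizontal, then look at R² and slope.

Pay particular attention to that slope. With or without weights, such slopes average less than 0.5 instead of the ideal 1. A map that compresses differences could badly understate your change per degree, so also fit the temperature relationship directly at the counted sites.

Use the unweighted map if it validates well and is no worse, or try weights if they win convincingly. If both are weak, base the gradient on local counts and collect more across the temperature range.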